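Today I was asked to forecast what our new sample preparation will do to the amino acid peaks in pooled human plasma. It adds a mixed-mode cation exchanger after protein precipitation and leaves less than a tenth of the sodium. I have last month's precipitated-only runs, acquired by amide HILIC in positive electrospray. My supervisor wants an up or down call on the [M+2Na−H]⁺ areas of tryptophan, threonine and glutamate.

The natural first move is to mark all three down, since there is less sodium to attach. But that ignores how strongly sodium suppresses the spray. Relieving that suppression probably matters more than sodium supply for polar compounds trailing the band. I will plot the sodium formate ion, m/z 226.95, in last month's files. If threonine and glutamate follow its peak, I will mark them up. Tryptophan, being early and less polar, gets marked down. These calls rest on thin evidence, so I will verify them against absolute areas in paired preparations.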